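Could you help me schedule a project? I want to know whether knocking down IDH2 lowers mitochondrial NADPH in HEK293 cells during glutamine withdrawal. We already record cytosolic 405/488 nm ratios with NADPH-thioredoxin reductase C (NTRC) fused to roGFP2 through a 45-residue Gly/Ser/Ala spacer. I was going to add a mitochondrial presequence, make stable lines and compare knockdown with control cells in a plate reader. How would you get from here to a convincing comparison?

Cut the spacer to 30 residues before you make any lines. The 45-residue version can stay in the cytosol even with a presequence. Your plate reader would still give plausible ratios, and you could conclude that IDH2 does little while measuring the wrong compartment.

1. Order the human cytochrome c oxidase subunit 8 presequence, followed by NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. This length supports mitochondrial targeting and retains the NADPH response. I would not count on a stronger presequence or a different spacer composition, as neither is a tested fix.

2. Order the 45-residue version with the same presequence. The evidence is qualitative, the mechanism is unknown, and exact sequence may matter as well as length, so compare them in your own cells. Your cytosolic sensor can stay as it is.

3. Transfect both transiently and image them with a mitochondrial marker. Diffuse cytosolic fluorescence means a targeting problem. If cells are dark, also consider expression and degradation. Add protease protection if your claim requires proof of matrix localization.

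4. Check sensing in the variant that localizes. Add NADPH to the purified dimer, since the monomer will not respond, and perturb cellular NADPH supply independently of your knockdown. Make a control with the same linker and all four NTRC active-site cysteines changed to serines. Peroxide and dithiothreitol move that control too, so they cannot validate sensing.

5. Now make the stable lines. In both knockdown and control backgrounds, calibrate the 405/488 nm ratio by full reduction and oxidation within mitochondria.

6. Run the withdrawal beside time-matched untreated cells, because nutrient-poor imaging buffer alone can push the mitochondrial signal toward oxidation. Compare calibrated changes between backgrounds after subtracting each one's untreated drift. Attribute a difference to NADPH only if the inactive control does not reproduce it.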